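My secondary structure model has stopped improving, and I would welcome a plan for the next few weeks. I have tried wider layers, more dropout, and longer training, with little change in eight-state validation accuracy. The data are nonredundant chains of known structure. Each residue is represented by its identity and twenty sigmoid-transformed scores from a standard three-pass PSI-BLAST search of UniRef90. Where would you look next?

Look at what your search throws away. The first-pass profile reflects the query's closer relatives, while the third mixes in remote ones whose local conformations may differ. Tuning the network is unlikely to recover detail that has been averaged out of its inputs.

Start by regenerating features from full sequences, retaining thousands of hits. Set `-num_iterations 2 -save_each_pssm`, write with `-out_ascii_pssm`, and add `-save_pssm_after_last_round` so that the second pass's hits reach a saved profile. Concatenate the two log-odds blocks with residue identity, repeating the first block for searches that converge early. This could be worth one to two points.

Next, train on the combination, each pass separately, and your present input. Try removing the sigmoid too, since it makes strong scores look alike, but expect a smaller effect. Not every lab sees these gains, so judge them with multiple seeds and a bootstrap over chains.

Finally, all that tuning may have inflated your validation score by a few points. Report one evaluation on untouched chains below 25% identity to both training and validation sets.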